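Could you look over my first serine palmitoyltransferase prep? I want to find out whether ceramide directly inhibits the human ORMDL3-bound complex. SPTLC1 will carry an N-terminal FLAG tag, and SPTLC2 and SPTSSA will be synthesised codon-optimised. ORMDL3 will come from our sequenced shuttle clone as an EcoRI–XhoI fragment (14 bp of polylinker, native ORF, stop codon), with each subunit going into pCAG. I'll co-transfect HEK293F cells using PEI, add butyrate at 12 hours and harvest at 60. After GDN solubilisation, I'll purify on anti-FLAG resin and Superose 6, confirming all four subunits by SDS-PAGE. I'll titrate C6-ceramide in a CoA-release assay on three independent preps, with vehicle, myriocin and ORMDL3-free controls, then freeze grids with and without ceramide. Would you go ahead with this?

Ceramide sensing depends on the ORMDL3 N-terminus, which helps bind the lipid and reaches into the substrate pathway, so I would check that this segment survives every step. Putting FLAG on SPTLC1 sensibly leaves it untagged. GDN is mild enough to preserve the complex, and size exclusion will remove free subunits. Endogenous ORMDLs or co-purifying ceramide could narrow the inhibition window, but overexpression, your titration and the ORMDL3-free comparison should keep the result interpretable. Myriocin accounts for CoA release unrelated to the enzyme.

The less protected step is translation. A ribosome scanning your ORMDL3 message will reach the first AUG directly after polylinker, with no designed Kozak sequence. The native protein begins Met-Asn, so the base after the AUG is A rather than the favourable G. Unless the polylinker happens to supply a purine at position minus three, this is a weak start, and some ribosomes will continue past it. ORMDL3 has another in-frame methionine at residue 17, and starting there would remove the regulatory segment, including Asn13, while leaving the membrane helices intact.

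That shortened protein could still assemble and co-purify. It would be only about 2 kDa lighter, which is easy to overlook for a small membrane protein on SDS-PAGE. You could therefore see four subunits and good, myriocin-sensitive activity, yet find weak ceramide inhibition and poor N-terminal density. All three preps would agree, and the shuttle clone's correct sequence would offer no reassurance. You might then wrongly conclude that ceramide acts indirectly.

I would go ahead after two changes. First, place GCCACC immediately before the native ORMDL3 ATG, leaving the coding sequence untouched and ensuring the polylinker contributes no upstream ATG. Second, confirm by intact mass spectrometry that the purified ORMDL3 is predominantly full length before you run titrations or freeze grids. I am only moderately sure that the present construct would give substantial truncation, since that depends on those 14 bases, but the risk bears directly on your question and is cheap to remove.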